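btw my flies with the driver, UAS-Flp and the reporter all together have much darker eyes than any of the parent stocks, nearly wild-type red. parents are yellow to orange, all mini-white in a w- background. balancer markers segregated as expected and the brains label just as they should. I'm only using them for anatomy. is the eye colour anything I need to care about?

No, that's just what you'd expect. Each transgene carries its own mini-white, and their pigment contributions add up, so three yellow or orange insertions together can easily give nearly wild-type red. With the balancers segregating properly and the brains labelling correctly, carry on with your anatomy.

The darker eyes are even a handy cross-check when picking flies with all three transgenes, as long as you compare the same age and sex, since both affect the shade. Just strip off the pigmented eye tissue when you dissect, because it autofluoresces.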